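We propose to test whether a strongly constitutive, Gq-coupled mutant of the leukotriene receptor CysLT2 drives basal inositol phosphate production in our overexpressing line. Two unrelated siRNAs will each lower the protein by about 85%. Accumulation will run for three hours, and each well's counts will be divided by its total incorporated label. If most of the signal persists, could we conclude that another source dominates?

Review: Cell loss from transfection might seem the danger, but normalising to incorporated label allows for differing cell numbers.

My concern is the inference from an incomplete depletion. A component present in excess can be cut deeply while its output carries on. Yeast, for example, can keep importing peroxisomal cargo with only a fraction of their usual Pex7 carrier. Your remaining 15% of receptor may likewise do most of the work, in which case you would dismiss the true driver.

This needs checking for CysLT2, but the constitutive receptor US28 does behave as though it has a large reserve without ligand, probably through pathway saturation. About half its signal survives removal of over 90% of the protein, and even an undetectable amount can signal strongly. Please add a complete knockout, or matched cells expressing a coupling-defective receptor, and assay them beside the knockdowns. If the receptor is responsible, that control should remove the residual signal. Attribute to other sources only what persists there.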